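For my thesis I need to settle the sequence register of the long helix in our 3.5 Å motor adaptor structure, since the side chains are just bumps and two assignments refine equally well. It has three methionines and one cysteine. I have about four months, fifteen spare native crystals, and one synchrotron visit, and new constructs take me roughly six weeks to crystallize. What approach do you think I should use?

I'd make selenomethionine protein and locate the methionines in an anomalous difference map. Your model supplies the phases, so selenium peaks should show even with 4 to 5 Å data.

1. Calculate where each register puts the three methionines. A shift of one residue moves a side chain by about 5 Å or more, which should be distinguishable.
2. Start the SeMet wild type now, alongside one or two Leu-to-Met mutants in well-ordered stretches that lack markers. Seed from native crystals and confirm incorporation by mass spectrometry. Book the visit for about week 13 to allow a second round.
3. As backup, soak five natives in 0.5 to 1 mM ethylmercury phosphate or a similar mercurial for a few hours, without reducing agent, then back-soak. This should mark the cysteine if it is accessible.
4. Collect at the selenium peak near 0.979 Å, and at 1.00 Å for mercury. Take two or three low-dose 360° sweeps from each of several crystals.
5. Phase the maps with the helix as polyalanine to avoid bias, and try cutoffs of 4.5 to 6 Å. Two or more peaks above 4 to 5σ that fit only one register settle it, with methionines elsewhere as controls.

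If labeled protein won't crystallize, merge long-wavelength data from the other ten natives to find the sulfurs. That signal is much weaker, so choose a beamline reaching at least 2 Å and collect several low-dose turns per crystal. Scaling errors can bury it, so try phenix.scale_and_merge, which scales locally and weights data sets to preserve anomalous differences, alongside your usual program. Keep whichever merge gives higher peaks at known sulfurs outside the helix.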